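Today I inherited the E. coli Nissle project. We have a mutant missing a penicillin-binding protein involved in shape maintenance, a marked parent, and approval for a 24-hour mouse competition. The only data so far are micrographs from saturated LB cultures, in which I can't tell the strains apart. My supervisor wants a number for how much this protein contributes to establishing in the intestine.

The obvious move is to mix two overnights and dose them. But my pictures only show that the mutant looks fine at rest. If it deforms during growth, resting cells might get past bile intact and divide somewhere sheltered, making a severe defect look slight. That mechanism is unproven, and I don't know how widely the masking occurs, so I need a direct comparison.

I'll get growth curves in LB and measure length, width, and branching in both phases. Above all, I'll split the mice between an all-stationary mixture and an all-exponential mixture. The mutant may lag, so each strain gets its own harvest time. I'll keep viable dose and handling equal, and image and plate the actual doses.

Each mouse gives CI = (mutant/parent out) / (mutant/parent in). I'll test log(CI) between arms and use the ratio of geometric means to estimate the phase effect. Broth competitions will flag general costs, and a brief bile challenge in each phase will probe fragility. My supervisor will get two numbers, each labeled by inoculum phase.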